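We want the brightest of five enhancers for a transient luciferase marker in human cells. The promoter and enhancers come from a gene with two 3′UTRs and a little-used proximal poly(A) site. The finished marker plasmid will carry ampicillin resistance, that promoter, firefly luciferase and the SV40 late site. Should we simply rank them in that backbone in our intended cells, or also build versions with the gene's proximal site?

At first glance this resembles a test in which a high-performing replacement covers up a weakness of the real system. Enhancers from genes like yours sometimes increase mRNA by improving cleavage at a weak site, and SV40, which is cleaved almost completely anyway, gives no sign of it. Someone studying the natural gene could be misled.

But the error depends on a mismatch between the construct you test and the thing you want to predict, and you have none. Your finished marker ends in SV40 too. An enhancer that only helps a weak site would be just as useless there as it looks in the assay.

Rank the five in that backbone, at equimolar doses with a transfection control, and take the brightest.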